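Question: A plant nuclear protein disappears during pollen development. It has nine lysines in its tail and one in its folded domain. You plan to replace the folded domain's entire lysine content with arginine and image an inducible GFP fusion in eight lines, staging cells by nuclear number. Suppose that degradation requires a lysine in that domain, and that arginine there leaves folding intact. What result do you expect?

Model answer: Slower development could mimic persistence, but staging by nuclear number ensures that like cells are compared.

Altering a whole domain raises the possibility that one change will obscure another. In a plant linker histone, a block of substitutions can permit timely disappearance even though one of them alone stabilizes the protein, possibly because the others make it unstable.

Such masking requires accompanying substitutions. This domain contains just one lysine, and the tail is untouched, so the domain mutant is already a single-site mutant. There is no second change to cancel the first.

I therefore expect the mutant to persist after wild type has gone. Build it as planned, count the fraction of stage-matched cells retaining fluorescence in each line, and look for consistent persistence across the eight lines.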